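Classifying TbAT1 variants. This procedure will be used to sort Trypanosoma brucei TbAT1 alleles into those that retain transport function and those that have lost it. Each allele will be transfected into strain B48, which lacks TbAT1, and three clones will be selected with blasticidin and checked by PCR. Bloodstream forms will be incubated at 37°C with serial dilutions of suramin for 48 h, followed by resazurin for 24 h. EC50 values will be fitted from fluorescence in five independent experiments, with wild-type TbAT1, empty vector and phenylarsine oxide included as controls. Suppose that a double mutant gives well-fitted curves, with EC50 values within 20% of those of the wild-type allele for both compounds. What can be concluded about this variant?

A viability assay can report transporter function only if the transporter controls how much of the drug reaches its target. TbAT1 encodes the P2 adenosine/adenine transporter, which also carries diamidines and melaminophenyl arsenicals. Suramin is a large, polyanionic molecule that enters by endocytosis, involving the surface protein ISG75, and does not depend on P2. Phenylarsine oxide diffuses across the membrane, making it a suitable control for general drug sensitivity but equally uninformative about TbAT1.

Consequently, cells carrying wild-type TbAT1, a completely inactive allele or empty vector should all give about the same EC50 for both compounds. Well-fitted curves show only that the killing was measured precisely. The empty-vector control should expose the problem by overlapping with the wild type.

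The indirectness of a three-day assay is a lesser concern. Differences in clonal growth or expression might shift EC50 modestly, perhaps up to roughly twofold, whereas restoring TbAT1 to B48 should shift sensitivity to a good substrate by roughly tenfold or more. With an appropriate drug, the assay would separate active from inactive alleles adequately.

Nothing can therefore be concluded about the double mutant's transport function, and it should not be classified as functional. The result shows only that its sensitivity to two TbAT1-independent drugs is unchanged. The assay should be repeated with pentamidine, diminazene or melarsomine, retaining phenylarsine oxide and first confirming a wide separation between wild type and empty vector. A mutant that sensitises B48 as the wild type does retains transport of that drug. One that resembles empty vector has lost function, provided that it is expressed, which PCR for the construct does not establish. Uptake of radiolabelled diamidine, or of adenosine with P1 transport blocked by inosine, would give direct confirmation.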